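Anyone who builds biosensors would assume that a working sensor plus a proven targeting peptide makes a mitochondrial sensor. But one NADPH sensor with a long internal linker just won't accumulate in mitochondria. Shorten the linker and, for reasons unknown, it gets in. So the cargo itself has a say in whether targeting succeeds.

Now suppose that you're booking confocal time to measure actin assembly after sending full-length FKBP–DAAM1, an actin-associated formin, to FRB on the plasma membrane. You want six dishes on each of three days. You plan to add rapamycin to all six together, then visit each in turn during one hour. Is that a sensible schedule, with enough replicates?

Before counting dishes, notice that you are relying on a proven targeting device to carry a particular passenger. If the passenger won't travel, every replicate repeats the failure. FKBP is your targeting peptide, and DAAM1 is your reluctant sensor, although its trouble seems to be attachment to actin, so I wouldn't start trimming linkers. Rapamycin alone hardly moves it in an hour. Eighteen dishes could persuade you that an active formin does nothing.

You must get it off actin first, and that sets your timetable. Give one dish 1 µM rapamycin with 500 nM latrunculin A, and watch every minute for about 15–20 minutes, until you see actin foci and membrane recruitment. Wash three times in three minutes with warm rapamycin medium. Regrowth begins within two to three minutes, so image at once and continue for tens of minutes. Run the dishes singly, and book about an hour for each, including controls without rapamycin.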